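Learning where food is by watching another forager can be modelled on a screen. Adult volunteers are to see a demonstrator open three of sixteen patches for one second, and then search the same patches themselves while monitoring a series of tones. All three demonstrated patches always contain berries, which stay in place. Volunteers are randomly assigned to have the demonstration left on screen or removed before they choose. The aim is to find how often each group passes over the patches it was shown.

Count the demonstrated patches each volunteer omits, and compare the group means with a confidence interval.

Such averages can mislead when a demonstration mixes successes with failures. Once it is hidden, roughly one adult in seven habitually reproduces all of it, and their repeated failures look like general forgetting although they remembered every location. Here, however, every demonstrated patch holds berries. Someone who copies everything and someone who copies only successes are aiming for the same three patches, so there are no strategies to separate. Report average omissions as usual.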